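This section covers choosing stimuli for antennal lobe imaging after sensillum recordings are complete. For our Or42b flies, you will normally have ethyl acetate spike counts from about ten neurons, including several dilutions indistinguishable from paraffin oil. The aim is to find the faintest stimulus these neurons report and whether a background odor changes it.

1. Image dilutions just below the apparent spike threshold. Combining dozens of axons can overcome optical noise and expose responses that ten recordings miss.
2. Draw one region around the glomerulus's labeled terminals, because N axons improve signal-to-noise by up to √N.
3. Average repeated ΔF/F responses in each fly, and demand concentration-dependent signals above oil. The benefit is not widely tested, so verify it here.
4. Record spike dose-response curves with and without background before judging sensitivity, since adaptation can lower firing yet spare terminal calcium.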